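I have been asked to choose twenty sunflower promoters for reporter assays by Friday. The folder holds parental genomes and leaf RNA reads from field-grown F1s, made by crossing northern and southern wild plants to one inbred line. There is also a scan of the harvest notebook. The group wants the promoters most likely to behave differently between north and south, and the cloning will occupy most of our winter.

The natural first move is to rank genes by the north-south difference in their wild-to-inbred ratio and take the top twenty. But that assumes harvest conditions divide out. If one allele responds more to the morning sun, they do not. Within an hour or two, order can move more ratios than ancestry does, and I could spend the winter cloning the consequences of a walking route.

So I will open the notebook first, recover order, time, team and position, and plot origin against order. I hope to find adjacent north-south pairs, in randomised blocks, picked together.

If all the northern plants came first, I must tell the group that the ranking is confounded and that we need an interleaved harvest. Regression would be extrapolating. Neither flat trends within groups nor randomised libraries would reassure me.

If they overlap, I can build the counts. I will find SNPs in the parental genomes, phase them against the inbred, and drop reads that map differently after allele swapping. In each sample, a SNP needs both alleles, ten or more reads and an absolute log2 ratio under two, which sacrifices some truly extreme candidates. Each assignable read counts once per gene.

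My precision-weighted model will be log2(wild/inbred) = origin + block + team + cubic order within team, plus any design covariates. With few plants, I will use a simpler curve.

I do not know how much this field drifted, so I will tally genes responding to order beside those responding to origin, and compare adjusted and unadjusted effects. For linear drift, the bias is the slope times the gap between the groups' mean harvest times.

I also need log ratios roughly symmetric around zero, variation above counting noise, and siblings agreeing best at shared haplotypes, though none of that excludes confounding.

Then I will pick from the adjusted results, presenting them as cis-regulatory candidates for these leaves and conditions, without claiming adaptation.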